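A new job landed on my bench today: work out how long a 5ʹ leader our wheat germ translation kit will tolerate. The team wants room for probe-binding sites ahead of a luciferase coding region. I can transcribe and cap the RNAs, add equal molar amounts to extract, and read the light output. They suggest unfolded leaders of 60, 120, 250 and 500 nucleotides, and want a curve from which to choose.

The usual route is to optimize one long sequence against folding and cut it back from the cap, but that changes more than length. Avoiding pairs can favor short C-rich motifs, which repress initiation in budding yeast and grow more numerous in longer leaders. Each cut also exposes a new ribosome landing site. I don't know whether wheat extract responds to those motifs, but controlling both problems now is cheap. My first two steps matter most.

1. I will give all four RNAs identical start contexts and the same opening 45 nucleotides, about one initiation complex's footprint. Extra length goes in between.

2. I will reject candidates with upstream start codons or known repressive motifs anywhere, including constant regions and seams. Having no wheat list, I will allow no two cytosines in a row. That removes the implicated yeast motifs, but is untested as a design rule.

3. I will repeatedly mutate the longest leader, keeping variants with less pairing and more varied short subsequences. I will score pairing with a partition function over the entire transcript until the leader is nearly all open, then recheck the shorter ones.

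4. I will chart composition and motif counts by length. Expected copies are roughly length times the product of the motif's base frequencies, so even composition is no protection. Adenine-rich runs go on the chart because they could hide a cost.

5. I will design another 250-mer from scratch, about as similar to the first as shuffled copies are, which may exceed 50% identity. Agreement would argue against quirks, though not against bias in my rules.

6. One control gets a 20-base-pair hairpin well away from the cap. Scanning should make its output fall at least tenfold or so.

Finally, I will verify the 5ʹ ends and normalize light to mRNA. Yeast's approximate halving over this range may not hold in extract. Any steep drop, plateau or rebound means searching that segment for motifs and replacing it at equal length before I give the team a limit.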